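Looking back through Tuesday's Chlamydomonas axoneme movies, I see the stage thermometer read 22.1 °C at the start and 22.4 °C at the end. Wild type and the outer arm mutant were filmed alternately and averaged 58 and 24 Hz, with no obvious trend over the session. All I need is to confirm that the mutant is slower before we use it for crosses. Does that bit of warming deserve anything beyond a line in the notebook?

No, a line in the notebook is plenty. A rise of 0.3 °C would shift beat frequency by only about 2%, or roughly 1 Hz in wild type, against a gap of 34 Hz. Filming alternately also exposed both strains to the same drift.

The mutant is clearly slower, and 24 Hz fits an outer arm defect. Record the temperature range and go ahead with the crosses.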